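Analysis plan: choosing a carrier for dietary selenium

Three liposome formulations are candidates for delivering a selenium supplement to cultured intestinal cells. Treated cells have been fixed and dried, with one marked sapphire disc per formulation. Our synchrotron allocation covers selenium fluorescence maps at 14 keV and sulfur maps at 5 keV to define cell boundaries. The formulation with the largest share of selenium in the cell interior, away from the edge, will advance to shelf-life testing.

The ranking will use only selenium maps acquired before any low-energy exposure. All three discs will therefore be completed at 14 keV, with full spectra saved, before we move to 5 keV.

This matters because sulfur mapping can make even fixed, dried cells contract. With the opposite order, a carrier that merely coats the membrane could be drawn within the earlier boundary and be wrongly selected. Matching the disc marks would compensate only for drift.

Findings elsewhere are mixed, so we will check for contraction by repeating a 5 keV map on a separate practice disc. That disc will also serve for focusing and for finding the shortest adequate dwell.

Study cells will be photographed before and after mapping. Once spectra are fitted and maps aligned, a sulfur boundary will be accepted if it agrees with first-scan zinc to about one beam width. Otherwise, zinc or the pre-exposure photograph will define it. We will then calculate interior selenium divided by whole-cell selenium, excluding the same width of rim from every interior, and rank the formulations by their means.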